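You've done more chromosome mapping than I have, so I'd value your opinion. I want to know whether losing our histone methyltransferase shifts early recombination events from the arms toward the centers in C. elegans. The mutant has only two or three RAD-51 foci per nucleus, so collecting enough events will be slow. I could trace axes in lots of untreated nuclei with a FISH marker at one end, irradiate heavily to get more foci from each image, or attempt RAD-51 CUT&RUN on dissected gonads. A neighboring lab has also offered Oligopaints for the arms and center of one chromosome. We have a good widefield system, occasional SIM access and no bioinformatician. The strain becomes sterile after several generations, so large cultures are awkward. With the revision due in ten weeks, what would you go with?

I'd take the Oligopaints and combine them with RAD-51 staining in untreated gonads on your widefield. Assigning foci to painted domains is much faster than tracing axes and needs few worms. Heavy irradiation would swamp the SPO-11 pattern with random breaks, and 60 Gy or more can itself shift foci away from the arms, mimicking or masking your phenotype. That threshold may not hold in every lab, so check positions in irradiated wild type before using any dose. CUT&RUN on such sparse events is unlikely to work in ten weeks.

1. Spend two weeks establishing the staining. Stain RAD-51 first and postfix before hybridization, since denaturation can damage the epitope.
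2. Use the next four to collect three replicates of wild type and early, generation-matched mutants. Take 0.2 µm stacks, deconvolve, and correct chromatic shift with beads.
3. Aim for about 200 foci on the painted chromosome per genotype, enough to detect a shift from roughly 20% to 35% central. With about one focus in six on that chromosome, expect to score 500 to 600 mutant nuclei, or around 15 to 20 gonads.
4. Score blind in matched pachytene zones with a fixed rule for ambiguous foci, and compare across gonads and replicates. Measure domain volumes too, because losing methylation could change compaction and bias assignment.

Use SIM to verify a subset. If the paints aren't working by week three, fall back on axis tracing with the end marker. In the revision, describe the result as RAD-51 distribution on that chromosome, since foci reflect both break formation and persistence.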